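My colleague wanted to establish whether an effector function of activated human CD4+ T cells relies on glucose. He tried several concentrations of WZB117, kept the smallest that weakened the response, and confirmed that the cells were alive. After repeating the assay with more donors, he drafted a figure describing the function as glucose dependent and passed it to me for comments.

A weakened response arises whenever a drug disturbs something the function needs, and living cells can have impaired glycolysis, impaired respiration or both. In this cell type, WZB117 can cut oxygen use from 1 µM, although glycolysis is not abolished until around 100 µM. Choosing the smallest active dose thus offers no assurance of selectivity. Not every laboratory sees this, so he should test it directly.

I would have him take flux baselines in glutamine-containing medium lacking glucose, then apply vehicle or doses spanning 1–100 µM. The key reading comes 25 minutes later, when he should express oxygen use as a fraction of baseline and divide by the vehicle fraction. Blocked glucose uptake cannot explain a shortfall there.

Next come glucose (1 g/L) and, to confirm the acid's source, 2-deoxyglucose (4.5 g/L). Glycolytic inhibition is 1 − (treated acidification rise/vehicle rise).

His caption needs a dose that largely stops glycolysis while leaving respiration and survival normal across donors. That is unlikely, so he should try glucose removal and restoration. He should also see whether a respiratory inhibitor, matched to the oxygen decline, reproduces his figure.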